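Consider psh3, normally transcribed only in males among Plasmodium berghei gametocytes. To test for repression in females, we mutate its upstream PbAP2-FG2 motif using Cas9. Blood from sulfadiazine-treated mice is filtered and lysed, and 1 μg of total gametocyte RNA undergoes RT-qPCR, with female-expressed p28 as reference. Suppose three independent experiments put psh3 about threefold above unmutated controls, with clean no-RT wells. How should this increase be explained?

Your measurement divides a normally male transcript by a female one in a mixed population, so the first alternative to consider is a change in sex ratio. If expression per cell were unchanged, the male-to-female ratio would have to triple, for example from one male per two females to three males per two females. Sex ratios do vary between infections and clones, but that is a large shift to recur in three independent experiments. You have changed a short motif upstream of one gene, leaving PbAP2-FG2 and its other targets intact, so there is little reason to expect a loss of females or a fall in p28. Both lines also receive the same sulfadiazine treatment and filtration. A differential count on Giemsa smears would readily show a shift that large, but I would not expect one.

Bulk RNA also leaves open whether the extra transcript comes from males. For that to explain the result, the mutation would have to triple the output of an already active promoter in cells where this female repressor is not expected to act. Accidentally creating a strong male enhancer is possible, but much less likely than losing the repression that the edit was designed to remove. The size of the effect fits females comfortably: if they outnumber males by roughly two to one, transcribing psh3 at about the male level would triple the total. Your clean no-RT wells mean that genomic DNA is not supplying the signal.

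I would explain the increase as derepression of psh3 in female gametocytes, most likely because PbAP2-FG2 can no longer bind the mutated site, supporting the motif's role as a cis-acting repressive element. The threefold figure describes the whole population, with male transcripts providing the baseline, so the fold increase within females is probably much larger.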